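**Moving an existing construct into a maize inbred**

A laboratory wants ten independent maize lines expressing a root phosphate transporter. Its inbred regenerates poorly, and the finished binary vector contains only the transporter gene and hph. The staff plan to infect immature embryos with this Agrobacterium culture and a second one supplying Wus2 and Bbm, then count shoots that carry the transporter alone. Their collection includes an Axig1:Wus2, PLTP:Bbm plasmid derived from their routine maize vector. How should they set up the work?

They should first obtain a vector in which the strong PLTP promoter drives both Wus2 and Bbm. The weak Axig1 promoter is adequate when the cell making WUS protein is itself the one that regenerates. The cells wanted here have received only the transporter, so they depend on WUS from their neighbours. A weak source may yield no transgenic plants, and strong Bbm expression does not appear to compensate.

Adjust both cultures to OD550 0.7 and mix nine parts transporter culture with one part morphogene culture. Infect the embryos, including each culture alone as a control. After co-cultivation and rest, select for the transporter construct. Use PCR to keep plants that have the transporter and marker but lack morphogenes, and compare T-DNA junctions to count independent events.

Maize work supports strong Wus2 expression in this role, although the case against Axig1 rests on limited sorghum evidence. A small batch with each vector will check it in this inbred. Divide ten by the usable events per embryo, then double the result to size the full experiment.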